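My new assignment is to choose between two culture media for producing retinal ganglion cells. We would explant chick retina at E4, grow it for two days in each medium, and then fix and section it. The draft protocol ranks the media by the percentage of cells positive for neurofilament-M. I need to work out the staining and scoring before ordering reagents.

The ranking depends on whether those positive cells are ganglion cells. In central chick retina at E5–E6 in the embryo, neurofilament-M also labels cells carrying markers of every other neuronal class. That has not been established in culture, but my explants will be of similar age and I will treat their labeled cells as mixed. A medium that yields more neurons of all sorts could win without favoring ganglion cells at all. Picking cells by outline or depth will not save the assay, since amacrine and horizontal precursors also move to the vitreal side.

I will start with donors at one Hamburger–Hamilton stage and cut every explant from the same retinal region, because differentiation spreads outward fast. Both sets will be fixed after the same time in culture and sectioned at 10 µm.

For ganglion cells, my first attempt will be Islet1 at 1:50 with Prox1 at 1:5,000 and a nuclear stain. Prox1 lets me discard horizontal cells.

Two days takes the tissue to roughly E6, and either medium might hurry it along. I therefore have to allow for the first cholinergic amacrine cells, which express Islet1 and lack Prox1. I will add choline acetyltransferase to the panel and discard those cells too.

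Nobody has established how accurate this count is, so I will stain neighboring sections from each medium for Islet1 and AP2α, which picks out many other amacrine cells. If the two labels stay separate, I will keep the panel. If they overlap, I will bring AP2α into the scoring and exclude those cells in both media.

The neurofilament-M percentage can stay in the report under mixed neuronal precursors and young neurons. I will choose the medium on the remaining Islet1-positive cells as a share of all nuclei, averaged per donor embryo.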